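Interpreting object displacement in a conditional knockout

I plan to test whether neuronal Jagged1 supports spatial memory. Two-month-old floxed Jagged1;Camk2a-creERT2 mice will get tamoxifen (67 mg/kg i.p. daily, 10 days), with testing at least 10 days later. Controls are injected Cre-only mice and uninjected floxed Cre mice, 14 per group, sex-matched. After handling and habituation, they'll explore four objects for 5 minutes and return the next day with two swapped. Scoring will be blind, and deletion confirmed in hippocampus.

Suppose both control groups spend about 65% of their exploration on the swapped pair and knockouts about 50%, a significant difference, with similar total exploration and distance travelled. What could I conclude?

The informative control here is the injected Cre-only group. Ten days of tamoxifen could plausibly leave effects on memory or anxiety, and a ten-day wait does not guarantee that these have passed. To explain your result, however, the drug would have to abolish the preference for the swapped objects. The Cre-only mice received the same dosing, injections and Cre activation, and still scored 65%, just like the uninjected mice. Tamoxifen therefore does not account for the deficit. The uninjected floxed Cre group likewise shows that carrying the floxed allele and transgene is not enough to impair performance.

With two of four objects swapped, chance is 50%. Both control groups thus favour the changed locations, whereas the knockouts show no preference. Similar total exploration and distance travelled argue against reduced movement, avoidance of objects or lack of interest, and blind scoring protects the comparison from observer bias.

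You could conclude that deleting Jagged1 from Camk2a-expressing neurons in young adult mice impairs 24-hour memory for which object was where, supporting a role for neuronal Jagged1 in spatial memory. Because deletion was induced at two months, the deficit is not a result of lacking the gene during early development. Describe it as an effect of deletion in forebrain excitatory neurons, confirmed in hippocampus, and report the group comparison together with each group's preference against chance.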